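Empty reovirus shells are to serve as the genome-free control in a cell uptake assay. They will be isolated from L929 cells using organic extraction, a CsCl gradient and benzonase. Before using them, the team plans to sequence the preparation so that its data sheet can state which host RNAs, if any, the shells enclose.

Sequence a matched uninfected fraction beside the shells, using the same cell number, treatment and gradient position. The reasoning starts from extraction, which releases RNA from everything in the tube. This protocol leaves L929 RNA there even without capsids, so reads alone cannot establish enclosure.

Shared background contributes to both libraries, whereas selective packaging raises a transcript's share in the shell library. Dividing that share by its uninfected counterpart therefore picks out candidates, although indiscriminate uptake may not register. List the enriched transcripts as possible cargo, and record unenriched rRNA simply as present in the preparation.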